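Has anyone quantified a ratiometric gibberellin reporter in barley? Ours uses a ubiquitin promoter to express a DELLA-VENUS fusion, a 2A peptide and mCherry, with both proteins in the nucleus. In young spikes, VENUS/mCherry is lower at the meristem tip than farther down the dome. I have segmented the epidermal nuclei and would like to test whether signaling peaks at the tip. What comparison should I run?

Measure the same tip-to-flank profile in plants whose reporter cannot respond to gibberellin. Keep your promoter, fluorophores, linker and nuclear localization, remove the degron, and check expression in the generation you will use.

The reason is that producing two proteins equally does not ensure a constant fluorescence ratio. Degron-free VENUS-2A-TagBFP under pRPS5a has a reduced ratio at the center of Arabidopsis inflorescence meristems, which mimics hormone signaling. The mechanism is unknown, and the evidence does not extend to barley or your construct, so only your own control can tell you whether you are affected.

Grow and image both lines together, and define tip and flank identically. For each plant, divide the tip's VENUS/mCherry by the flank's. Then calculate Q = mean sensor value / mean control value, resampling whole plants from both lines for a bootstrap confidence interval.

If Q is convincingly below one, you have support for higher tip signaling, assuming the lines share the same proportional bias. If the interval includes one, you have not distinguished your dip from baseline. Also verify that gibberellin treatment lowers the sensor ratio while leaving the control unchanged.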